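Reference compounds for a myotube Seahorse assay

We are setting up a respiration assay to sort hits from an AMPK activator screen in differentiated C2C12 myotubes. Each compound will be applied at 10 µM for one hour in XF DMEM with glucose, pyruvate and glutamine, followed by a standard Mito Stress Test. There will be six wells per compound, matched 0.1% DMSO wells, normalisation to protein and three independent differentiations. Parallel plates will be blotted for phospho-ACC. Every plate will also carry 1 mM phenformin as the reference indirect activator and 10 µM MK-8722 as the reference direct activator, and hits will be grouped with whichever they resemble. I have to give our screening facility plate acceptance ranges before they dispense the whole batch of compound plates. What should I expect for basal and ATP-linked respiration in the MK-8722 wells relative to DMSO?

Direct AMPK activation does not require a fall in mitochondrial ATP production, so on mechanism alone you would expect MK-8722 to leave basal and ATP-linked respiration near DMSO levels while phenformin lowers both. One hour is too short for meaningful mitochondrial biogenesis. Matched DMSO covers solvent effects, and protein normalisation with three differentiations should handle much of the variation between cultures.

The weak point is assuming that MK-8722 acts only on AMPK at 10 µM. It activates the enzyme at nanomolar concentrations, and your medium has no serum or albumin to bind it. A lipophilic compound at that exposure could accumulate in membranes and inhibit electron transport or increase proton leak. Inhibition would lower basal and ATP-linked respiration, whereas leak could hold basal respiration up while coupling deteriorates. I can't say that either will happen in your myotubes, but I am not sure enough of their absence to set acceptance limits around 100% of DMSO.

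Your phospho-ACC blots would not reveal the problem, because direct activation and mitochondrial stress both raise that signal. Replication would simply reproduce it. If the reference does depress respiration, the facility could reject sound plates, and you could classify mild mitochondrial inhibitors as direct activators because they resemble it. Once the batch is dispensed, that concentration is built into every plate.

Before giving the facility any ranges, run a small MK-8722 titration, say 0.1, 0.3, 1, 3 and 10 µM, alongside DMSO and phenformin under your exact assay conditions, with the parallel blot. Use the lowest concentration that gives strong ACC phosphorylation with respiration close to vehicle, and set the ranges from its measured spread across your differentiations.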